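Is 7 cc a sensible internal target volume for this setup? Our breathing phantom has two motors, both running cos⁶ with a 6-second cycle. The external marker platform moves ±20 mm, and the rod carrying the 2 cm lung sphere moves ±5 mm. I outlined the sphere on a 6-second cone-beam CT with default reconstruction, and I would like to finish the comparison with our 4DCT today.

Use the amplitude of the sphere itself, which is 5 mm. That makes your volume sensible, and you can carry on with the standard comparison.

The amplitude matters because quick scans have a sharp limit when a target lingers at exhale. A 2 cm sphere remains fully traceable out to about ±10 mm. At ±15 mm and beyond, most of its route is too faint to contour, and you get around 5 cc even as the route lengthens. Your ±20 mm setting belongs only to the external marker. The sphere travels just half its own diameter, so its successive positions overlap heavily.

As an arithmetic check, the swept volume is πd³/6 + πd²A/2. Entering a diameter of 2 cm and an amplitude of 0.5 cm gives 7.3 cc, close to your outline.

To finish, generate the 4DCT maximum intensity projection and use the same −600 HU cutoff and lung-window cleanup on both images. Fuse them on the nonmoving shell, check the overlap, and sign off if your usual criteria are met.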